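## Copper mesh works better with ascorbate

In a ball-milled azide–alkyne click reaction over copper mesh, sodium ascorbate looks pointless because the copper is already metallic. Yet for a bulky tetraphenylethene azide and propiolamide, adding it roughly triples the three-hour yield. With ascorbate present, extending milling to eight hours more than doubles the yield again.

A short run over mesh alone gives only about a tenth of the possible product, so you could discard a catalyst capable of high yields. Watch for this whenever a milled click reaction over copper metal looks poor after a few hours without additives.

## What happens to the mesh

Without ascorbate, the mesh only breaks into pieces. With it, the pieces are also visibly etched. One possible explanation is that ascorbate releases Cu(I) from surface oxides and keeps it reduced. Alternatively, it could act as a grinding aid that exposes more metal.

## Add ascorbate and mill longer

**Add 1.0 equivalent of sodium ascorbate (5.0 mg per 0.025 mmol of alkyne) and mill for 6–8 hours before judging the mesh.** Choose eight hours when yield matters most.

Before milling, confirm your azide's thermal and impact stability. Remove residual sodium azide, which forms explosive products with copper or dichloromethane.

A workable setup uses 0.025 mmol of alkyne, 1.5 equivalents of azide, 25 µL of dichloromethane and mesh at eight times the alkyne's mass (80 mg per 10 mg). Rinse the mesh with 1 M HCl, water and acetone, dry it, and cut it into 5 mm squares. Mill everything with the ascorbate at 30 Hz in a 1.5 mL steel jar with five 3 mm balls.

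## Other substrates and forms of copper

The gains from ascorbate and longer milling are established for the pair above at milligram scale. The recipe also couples a second bulky aryl azide to the same alkyne, but less well, giving about half of the possible product at six hours. Whether the gains extend to other substrates, copper powder, copper jars or larger batches is uncertain, so check before trusting a poor result there.

Mill about 0.025 mmol of your pair with and without 1.0 equivalent of ascorbate, measuring NMR yield against an internal standard at three and eight hours. Keep the ascorbate and the longer time if each clearly helps. If both runs stay low at eight hours, switch to another copper source.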